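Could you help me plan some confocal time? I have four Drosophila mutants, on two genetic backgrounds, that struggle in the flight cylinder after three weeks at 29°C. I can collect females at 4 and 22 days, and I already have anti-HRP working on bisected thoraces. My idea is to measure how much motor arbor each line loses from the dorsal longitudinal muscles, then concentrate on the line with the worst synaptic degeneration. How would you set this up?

Rank your lines by the fall in the percentage of boutons carrying Synapsin and dPak. Mutants like yours often keep or extend their arbors as synapses deteriorate, and HRP stains that membrane regardless. Looking for lost length could miss all four.

Stain for all three labels at both ages, with 48 hours in primary antibodies at 4°C. Always image one region of fiber D to a fixed depth. Pick boutons with only HRP displayed, so that empty ones enter the total. Then apply thresholds set on young controls and calculate 100 × positive boutons / all boutons for each marker.

Compare every mutant with its own background through a genotype-by-age interaction, since your two backgrounds may age differently. Keep length as a secondary, two-sided test, and report raw bouton counts beside density (1,000 × boutons / length in µm).

Excess marker loss supports defective maintenance without proving failed function, so measure flight at both ages too. Book a pilot session first, as the expectation of growth comes from small samples and has exceptions.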